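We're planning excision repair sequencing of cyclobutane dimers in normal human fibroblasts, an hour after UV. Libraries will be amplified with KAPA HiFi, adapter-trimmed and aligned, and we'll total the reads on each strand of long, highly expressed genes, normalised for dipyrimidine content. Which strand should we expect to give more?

**Best answer:** Your preparation could alter the molecules it reports, which is how artificial forms get taken for natural ones. Iron added to an oxygenase assay, for instance, can replace the real product with an isomer, probably by cleaving its peroxide bond.

Here, KAPA HiFi can amplify fragments without a 3′ adapter, probably by priming on adapter-like insert bases that are then trimmed away. People mapping incisions therefore screen the downstream flank and, if those bases are enriched, discard the matching reads.

But that error matters when the answer depends on the exact end. A read shortened by several nucleotides still belongs to the same gene and strand. Count as usual, and expect more from the transcribed strand, owing to transcription-coupled repair.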